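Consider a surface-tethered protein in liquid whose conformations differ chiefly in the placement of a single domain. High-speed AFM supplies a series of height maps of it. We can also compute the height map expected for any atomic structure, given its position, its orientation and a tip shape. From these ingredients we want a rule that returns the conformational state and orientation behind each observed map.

Let R(x, q) be the image of structure x in pose q. Row j is acquired at its own moment, when the pose has shifted by δⱼ, so the data are

Yⱼ = Rⱼ(x, q + δⱼ) + noise.

Static matching assumes that every δⱼ is zero. To first order, even the correct structure then leaves a residual of δⱼ · ∂Rⱼ/∂q, which for lateral shifts is largest at steep edges. Edges surround the molecule, whereas the informative domain covers few pixels. With equal pixel weights, a wrong structure can gain more at the edges than it loses at the domain. Knowing the tip and limiting overall tilt leave this term intact.

We therefore need state probabilities averaged over the unknown shifts. A classifier trained by cross-entropy approximates these if its examples follow the equation above, so we sample each variable in turn.

For x, take thousands of molecular dynamics snapshots started along the transition, clustered toward RMSD under 2 Å within states and over 3 Å between them. For R and q, use the real pixel size, random positions, plausible orientations, tip radii of 1–3 nm and half-angles of 5–30°. For each δⱼ, draw independent Gaussians about the initial pose, with lateral, tilt and in-plane standard deviations of 0.9 nm, 2.5° and 5°, capped at 1.2 nm, 5° and 10°. Add white noise of 0–0.3 nm. The average covers only shifts seen in training, so widen them until they comfortably span the observed raggedness.

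Simulation also supplies the clean image. Train a vision transformer on at least a million min–max-scaled pairs with

L = 100 × MSE(denoised, clean) + state cross-entropy.

Classify real maps after zeroing the background, centering and cropping. Finally, find q by fitting only the assigned state's central structure to the denoised map, so that tilt cannot trade against conformation.

This derivation assumes one undeformed, previously sampled conformation per frame, and it has had little experimental testing. Evaluate it on distorted held-out trajectories, merge states it confuses, and compare real populations with independent measurements.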